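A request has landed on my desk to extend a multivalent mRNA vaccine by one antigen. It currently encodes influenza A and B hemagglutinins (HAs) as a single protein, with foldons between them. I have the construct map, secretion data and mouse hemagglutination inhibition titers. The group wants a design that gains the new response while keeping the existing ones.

My first decision is what follows the signal peptide, and it should be B HA. The A HAs come next, with the addition at the C-terminus. Although the map makes the antigens look like swappable blocks, putting something ahead of B can cost titer against both B and its neighbor. I cannot count on bracketing foldons or long linkers to protect them.

The remaining choices matter less. I will retain full ectodomains and reuse the foldon junction, with glycine-rich linkers on each side and a long one downstream.

After confirming secretion of the whole protein, I need mice immunized side by side with the old and new versions, and titers for every strain. I will express each comparison as 2^d with its confidence interval, d being the new mean log2 titer minus the old.

This default has only a small base of mouse evidence, so for an unfamiliar antigen I would test both ends if resources allow. Should joining it weaken the vaccine, I will supply it on a second, co-formulated mRNA.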